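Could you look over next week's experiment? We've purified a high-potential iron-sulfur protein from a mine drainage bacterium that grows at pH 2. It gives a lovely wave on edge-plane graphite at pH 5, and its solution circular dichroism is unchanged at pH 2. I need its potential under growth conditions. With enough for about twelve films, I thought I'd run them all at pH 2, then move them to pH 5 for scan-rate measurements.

That order risks all twelve. Neither habitat nor solution folding guarantees survival on graphite, where acid can inactivate a protein for good. Distortion while adsorbed is the likely explanation, though it is unproven and yours may be unaffected.

1. Finish the pH 5 scan-rate work first, on two films.
2. Assign one fresh film to each half-unit step downward. Scan at 5, at the test pH, and at 5 again.
3. Calculate recovery as the last peak area over the first, after subtracting baselines. Give two controls matching swaps entirely at pH 5.
4. Stop when recovery drops well below theirs. Retire that film and take no potential from a collapsed wave.
5. Repeat that step under a dialysis membrane, also trying added salt. Continued failure with normal solution folding and visible absorption points to the surface.

If pH 2 is out of reach, preincubate with an equimolar surface-tolerant redox partner, trap both under the membrane, and try 2 mV/s. Run each protein alone, a non-partner and a redox-inactive variant as controls. A mediated peak demonstrates electron transfer, but its position depends on kinetics and cannot supply your midpoint.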